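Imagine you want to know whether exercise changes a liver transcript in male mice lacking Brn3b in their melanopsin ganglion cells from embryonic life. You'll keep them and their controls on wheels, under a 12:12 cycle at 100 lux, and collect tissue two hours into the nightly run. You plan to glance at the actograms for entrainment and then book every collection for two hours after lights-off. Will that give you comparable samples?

You might think so, because the M1 cells that report light to the clock are called Brn3b-negative. But they earned that name by surviving Brn3b-driven ablation. Delete the gene during development and they shrink, just as the positive subtypes do. And the males entrain less well. Their rhythms have lower amplitude, they run more during the light, and their onsets come earlier and vary more.

Now, your glance at the actograms will pass these animals, since they do entrain. Yet at your appointed hour, a knockout may have been running longer than its control. You could end up crediting the liver with a difference that your timetable created.

So treat that "negative" pathway as part of the phenotype, and measure how well it works. Record for three weeks, and use the last eight days to score each mouse's amplitude, daytime activity and onsets. Keep recording on collection day, because a variable onset is hard to predict. Then take each sample two hours after that animal actually starts, and carry clock time and prior running into your analysis.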